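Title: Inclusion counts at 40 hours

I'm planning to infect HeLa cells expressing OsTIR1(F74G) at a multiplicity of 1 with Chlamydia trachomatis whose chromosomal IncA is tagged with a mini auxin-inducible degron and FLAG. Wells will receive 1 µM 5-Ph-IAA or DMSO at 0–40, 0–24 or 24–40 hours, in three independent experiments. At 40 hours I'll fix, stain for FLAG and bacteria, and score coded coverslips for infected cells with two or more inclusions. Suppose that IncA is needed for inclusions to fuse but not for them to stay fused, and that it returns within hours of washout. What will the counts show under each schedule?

Only cells that receive several bacteria can readily reveal failed fusion. At a multiplicity of 1, Poisson statistics put these at about 42% of infected cells, which gives a rough ceiling and ample room to see an effect. Inclusions must be counted from the bacterial stain, since depletion removes their FLAG outline.

The inducer, ligase recruitment or extraction of a membrane protein might conceivably produce multiple inclusions independently of IncA function. To mislead, this would have to split inclusions or block fusion in a sizeable share of cells. That is unlikely, because 1 µM 5-Ph-IAA is generally well tolerated and removing one tagged protein offers no obvious means of dividing a vacuole. The late treatment would also expose any such splitting.

Treatment from 0 to 40 hours should therefore give a clear excess of cells with multiple inclusions, roughly 25–40% against a low DMSO baseline. Treatment from 24 to 40 hours should give counts near DMSO, because most fusion has already occurred and persists without IncA. Treatment from 0 to 24 hours should also finish near DMSO, perhaps slightly above it, because returning IncA has most of the remaining 16 hours to fuse the neighbouring inclusions.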